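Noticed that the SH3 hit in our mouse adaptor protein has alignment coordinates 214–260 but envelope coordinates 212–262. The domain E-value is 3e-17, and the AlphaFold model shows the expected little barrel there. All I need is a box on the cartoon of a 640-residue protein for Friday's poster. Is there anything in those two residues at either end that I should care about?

No, those two residues make no difference to your cartoon. The alignment coordinates mark the stretch HMMER aligned to the model, while the envelope allows for uncertainty about where the domain ends, so it is normally a little wider. With that E-value and the expected barrel, the SH3 assignment is solid.

Draw the box at 212–262 and label it SH3. Two residues are only about 0.3% of the protein's length, so nobody will see the difference. If you show other domains, use their envelope coordinates too.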